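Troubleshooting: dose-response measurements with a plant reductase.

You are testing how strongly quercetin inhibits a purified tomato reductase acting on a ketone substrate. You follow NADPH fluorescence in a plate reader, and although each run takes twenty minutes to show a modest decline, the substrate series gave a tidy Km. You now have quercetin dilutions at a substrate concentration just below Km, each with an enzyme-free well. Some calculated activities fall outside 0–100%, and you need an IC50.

Quercetin absorbs the light used to excite NADPH, and this enzyme has little slope to spare. Low substrate and inhibition shrink that slope until blanks can fade faster than reactions. Subtraction then gives impossible activities, however good the Km was. Recalibrating NADPH at each dose only rescales the rates, so negative values stay negative.

Remedy: measure the alcohol formed, which has essentially no background.

1. Confirm that there is one product, and choose an incubation time within its linear accumulation.
2. Run triplicates with solvent-matched controls and enzyme-free blanks containing quercetin.
3. Stop each after the same interval with cold acetonitrile, add an internal standard and spin out the protein.
4. Quantify by GC-MS or LC-MS against authentic product, confirming that blanks contain none.
5. Express product as a percentage of the control and fit activity = 100/[1 + ([I]/IC50)^h], where h is the slope factor.

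Support for this remedy comes from one steroid reductase system. Check yours by recording fluorescence and then measuring product from the same wells.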